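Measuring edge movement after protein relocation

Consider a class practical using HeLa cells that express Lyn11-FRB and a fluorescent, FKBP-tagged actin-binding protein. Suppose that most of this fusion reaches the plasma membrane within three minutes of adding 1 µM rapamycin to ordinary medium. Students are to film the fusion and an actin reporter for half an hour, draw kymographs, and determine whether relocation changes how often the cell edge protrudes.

The natural first choice is to add rapamycin and watch, and here that is correct. A different treatment is called for when the actin network keeps a fusion from reaching its anchor. This happens with DAAM1 in HeLa cells, which is recruited by combining rapamycin with latrunculin A. The protein in this practical arrives in three minutes with the network intact, leaving nearly the whole movie for observing its effects. Its ability to bind actin is no reason to depolymerize the filaments, and doing so would disrupt the protrusions being counted.

Record a baseline long enough to include several protrusions. Add 1 µM rapamycin, and continue imaging at the same interval, using the fusion channel to mark the time of arrival in each cell. Film a solvent-treated dish under identical conditions. Draw kymographs perpendicular to the edge, and count protrusions per minute before treatment and after arrival. Report the change in frequency with rapamycin alone relative to the change with solvent.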